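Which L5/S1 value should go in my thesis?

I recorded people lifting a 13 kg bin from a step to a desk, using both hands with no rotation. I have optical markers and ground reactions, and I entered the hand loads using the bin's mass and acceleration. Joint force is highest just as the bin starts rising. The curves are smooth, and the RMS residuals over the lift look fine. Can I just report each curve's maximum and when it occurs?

Not yet. As the bin starts rising, the step may still hold weight you've already assigned to the hands. Such modelling is shaky throughout the first and last quarters, often pushing peaks towards pickup or set-down and overstating them by anything up to roughly 25%.

RMS can bury that. Plot the vertical pelvis residual and see whether its maximum tops 5% of peak net external force. Distrust loads at any spike, and call those peaks provisional until checked against measured handle forces. Not every lab finds this bias, so test your own lifts.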